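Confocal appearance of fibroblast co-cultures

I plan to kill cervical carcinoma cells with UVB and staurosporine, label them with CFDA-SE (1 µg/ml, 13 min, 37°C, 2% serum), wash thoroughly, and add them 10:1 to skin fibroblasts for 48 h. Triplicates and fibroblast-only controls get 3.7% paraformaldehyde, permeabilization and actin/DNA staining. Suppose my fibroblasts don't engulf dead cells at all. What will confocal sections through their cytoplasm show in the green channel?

Without engulfment, green label could reach the fibroblast cytoplasm only by another route, most obviously through the medium. CFDA-SE enters cells as a permeant diacetate, is cleaved by esterases and attaches covalently to proteins. To stain the fibroblasts, an appreciable amount would have to arrive both permeant and reactive. The starting concentration is only about 2 µM, thorough washing lowers it by orders of magnitude, and the remainder hydrolyses or reacts with serum proteins in the medium.

The dying cells will leak some label over 48 hours, and the 10:1 ratio increases that supply. However, it will mostly be charged fluorescein derivatives or labelled protein, neither of which readily crosses an intact membrane. Unattached dye is largely lost during permeabilization and washing. Fibroblasts may drink a little labelled protein, but after dilution into the medium this should give at most faint specks, far dimmer than a labelled cell fragment.

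A further possibility is that corpses stuck to the surface appear to be inside. Spread fibroblasts are thin at their edges, where confocal axial resolution of roughly a micrometre can let an overlying fragment contribute to a section. This should affect occasional spots, and orthogonal views through the thicker cytoplasm, with actin marking the cell outline, will place them outside.

Sections through the fibroblast cytoplasm should therefore be essentially dark in the green channel, close to the weak autofluorescence of the fixed fibroblast-only controls at identical settings. Any dead cells or fragments that survive the washes will appear as green bodies on or between the fibroblasts, some with condensed DNA. Neither bright diffuse cytoplasmic staining nor bright, fully enclosed green bodies are expected.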